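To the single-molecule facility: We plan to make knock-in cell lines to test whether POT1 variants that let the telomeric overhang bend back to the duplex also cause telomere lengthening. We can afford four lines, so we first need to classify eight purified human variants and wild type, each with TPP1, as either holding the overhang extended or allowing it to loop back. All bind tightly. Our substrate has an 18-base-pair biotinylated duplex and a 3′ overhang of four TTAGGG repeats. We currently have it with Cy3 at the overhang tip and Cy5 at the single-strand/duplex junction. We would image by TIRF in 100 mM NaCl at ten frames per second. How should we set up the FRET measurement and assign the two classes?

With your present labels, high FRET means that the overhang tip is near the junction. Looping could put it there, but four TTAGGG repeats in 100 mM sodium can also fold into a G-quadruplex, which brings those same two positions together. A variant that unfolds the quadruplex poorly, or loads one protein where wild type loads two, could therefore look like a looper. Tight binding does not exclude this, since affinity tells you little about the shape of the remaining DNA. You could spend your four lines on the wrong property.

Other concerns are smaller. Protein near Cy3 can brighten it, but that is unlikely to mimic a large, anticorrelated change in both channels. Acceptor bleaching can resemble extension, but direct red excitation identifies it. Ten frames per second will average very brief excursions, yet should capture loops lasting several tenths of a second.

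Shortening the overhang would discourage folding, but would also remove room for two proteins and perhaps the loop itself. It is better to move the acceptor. But where should it go? An acceptor reports only approaches to its own neighborhood, and nothing here tells me where a returning tip lands. A deep label could miss a loop near the junction, just as the junction label could miss one farther down. Because transfer depends on the sixth power of distance, two nanometers can separate an obvious excursion from a weak one. The variants might even favor different sites, so any single choice risks filing loopers as extended.

Steps of about four base pairs would sample different depths and different faces of the helix. Which one responds best has to be measured.

I would run wild type and the eight variants, each with TPP1 at saturation, on three substrates: your present one and two with Cy5 roughly four and eight base pairs inside the duplex. Keep the tip donor and imaging conditions, and inspect a few hundred individual traces for each, since histograms can bury brief visits. Assign looping for reproducible excursions on any substrate, and extended only when none shows them at your time resolution. To exclude refolding, compare each signal with protein-free DNA and retest the chosen loopers in lithium chloride. I am fairly confident in this design, although very brief loops could still escape it.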